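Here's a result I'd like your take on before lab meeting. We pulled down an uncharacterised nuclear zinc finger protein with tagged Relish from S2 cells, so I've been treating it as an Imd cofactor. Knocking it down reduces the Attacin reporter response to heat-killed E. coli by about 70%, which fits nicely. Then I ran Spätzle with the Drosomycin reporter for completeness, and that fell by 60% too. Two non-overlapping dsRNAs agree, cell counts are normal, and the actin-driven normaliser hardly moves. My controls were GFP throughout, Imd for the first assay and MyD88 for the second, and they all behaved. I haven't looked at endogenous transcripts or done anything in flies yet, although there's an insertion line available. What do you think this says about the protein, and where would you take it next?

My best bet is that it's a Relish cofactor in both assays. In S2 cells, Spätzle induction of the Drosomycin reporter can need Relish as well as Dorsal, without needing upstream Imd components, so one interaction could explain both drops. That requirement varies between labs, so check it in your cells. Two dsRNAs, normal cell counts and a steady normaliser argue well against off-target effects, toxicity and a general transcription defect. I wouldn't read any pathway preference into 70% versus 60%.

Two alternatives remain. It could support inducible transcription more broadly, which an actin promoter wouldn't reveal. Or it could be shared by the NF-κB proteins, working with Dorsal or Dif as well.

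I'd first add Relish, Dorsal and Imd dsRNAs separately to the Spätzle assay. If Relish is needed and Imd isn't, Relish alone could explain your result. If Imd is needed too, look for unintended Imd stimulation. Also measure endogenous Attacin, Diptericin and Drosomycin by qPCR, at roughly 4 to 6 hours for E. coli and 16 to 24 for Spätzle, confirming knockdown in the same samples. Include an unrelated inducible response, such as copper induction of MtnA. If MtnA is spared and Relish is dispensable with Spätzle, the shared cofactor model looks strong.

Then test co-immunoprecipitation with Dif and Dorsal, with nuclease treatment to exclude DNA bridging, and follow with ChIP at the peptide promoters. Order the insertion line now, but check that it lowers expression before challenging flies with E. coli and Micrococcus luteus. Adult Toll signalling mainly uses Dif, so the M. luteus response may be spared. Fat body RNAi is the fallback if the insertion is lethal or weak.

For lab meeting, I'd call it a Relish-associated protein needed for full activation of both reporters.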